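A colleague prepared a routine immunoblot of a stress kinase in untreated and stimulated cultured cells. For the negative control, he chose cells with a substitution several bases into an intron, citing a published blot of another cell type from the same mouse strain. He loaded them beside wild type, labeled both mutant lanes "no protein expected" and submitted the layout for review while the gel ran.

A weakened splice site can leave protein undetectable in one cell type yet supply it in another. Atchoum mice illustrate this: their macrophages reportedly lack GCN2, but their fibroblasts contain it regardless of UV exposure. Both labels should therefore predict a band, possibly reduced, or he risks dismissing real protein as background.

He should rerun both conditions with validated deletion cells of the same type alongside, probing for total protein. A band absent only from the deletion reveals a leaky allele, in which case the deletion must become his negative control.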